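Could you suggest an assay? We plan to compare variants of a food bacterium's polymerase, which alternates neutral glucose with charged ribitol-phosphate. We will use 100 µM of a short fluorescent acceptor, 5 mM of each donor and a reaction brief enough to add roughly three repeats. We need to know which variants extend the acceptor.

Running out of donor is the usual fear, but three repeats would consume only 6% of each. I would think harder about adding two unlike residues, whose effects on a separation might oppose each other. Whenever different molecules arrive together, they tend to be booked under one name. Reverse transcriptase assays suffer from this: products copied from the wrong template can match the intended length and be counted as correct.

Your extended chains could be booked as starting material, making working variants look inactive. With galactose and glycerol-phosphate on a PA100 anion-exchange column, the sugar advances elution and the charged unit delays it, so five repeats can barely move the peak. For your residues, that is only a suspicion.

I would score extension on a 25% polyacrylamide gel, imaging the tag and then staining with Alcian blue and silver. Include unreacted acceptor and a no-acceptor reaction. First check that known short products resolve, and inject the same standards to measure any blind range. Until then, trust anion exchange only for single transfers or long polymer.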